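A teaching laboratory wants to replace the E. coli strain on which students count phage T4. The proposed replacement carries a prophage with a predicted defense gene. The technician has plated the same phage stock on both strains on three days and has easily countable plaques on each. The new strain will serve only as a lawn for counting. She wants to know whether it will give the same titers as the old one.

Suppose N particles are plated, each with probability p of founding a visible plaque. The expected count is Np, so the ratio of titers on two lawns is p(new) / p(old).

Because p can stay high while progeny per infection falls, this ratio can understate defense. Judging the gene's strength would therefore require measuring multiplication in liquid.

This lawn, however, is only for counting, so p is exactly the quantity that matters. Divide the new titer by the old for each day, and report the mean efficiency of plating with its uncertainty.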